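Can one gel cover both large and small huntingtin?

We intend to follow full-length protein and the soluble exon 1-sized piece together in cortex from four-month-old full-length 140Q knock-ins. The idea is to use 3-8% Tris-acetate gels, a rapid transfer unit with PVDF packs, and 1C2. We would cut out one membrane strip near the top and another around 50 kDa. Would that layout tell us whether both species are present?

Best answer: It could show the large protein and wrongly suggest that the small one is missing.

First, probe for the fragment with mEM48. It detects this species in cortex and striatum of full-length 140Q mice, whereas 1C2 can miss it in truncated 140Q lines despite the expanded repeat. You can still use 1C2 for other N-terminal fragments in your animals.

Second, swap the packs for nitrocellulose. The fragment can be lost on PVDF even when longer huntingtin looks fine. Load whole lysate sonicated in RIPA, and transfer the well region too if you want to see aggregates.

Third, leave the membrane uncut. The figure of about 50 kDa applies to Tris-glycine gradients. On your Tris-acetate gel, the fragment can run at 85-100 kDa, outside the strip you would keep.

Experience is mixed across labs, so load two sets of knock-in, wild-type and diluted repeat-matched exon 1 control lysate, one for each antibody. Score the fragment from the band that comigrates with the control and is absent in wild type.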